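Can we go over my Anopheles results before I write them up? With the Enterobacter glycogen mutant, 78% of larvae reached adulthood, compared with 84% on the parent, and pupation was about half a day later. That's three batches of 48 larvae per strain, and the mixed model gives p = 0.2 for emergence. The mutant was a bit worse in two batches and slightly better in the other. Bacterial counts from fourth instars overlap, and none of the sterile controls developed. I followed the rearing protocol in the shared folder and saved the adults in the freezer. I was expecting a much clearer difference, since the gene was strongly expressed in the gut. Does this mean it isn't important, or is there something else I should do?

Nothing here suggests the experiment went wrong. You found no clear effect of the mutation on emergence under these conditions, and I'd write it up that way, stating the inoculum and diet. The sterile controls behaved, the parent supported good development, and a small difference that reverses in one batch is consistent with ordinary variation.

That doesn't establish that the gene is unimportant. With 144 larvae per strain, the six-point deficit has a 95% interval of roughly 3 points better to 15 points worse, before allowing for batch variation. A large effect is unlikely under these conditions, but a modest one remains possible. Strong expression also often fails to predict a phenotype, and glycogen may matter mainly when bacteria are starved.

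Before writing, I'd do four things:

1. Report the effect and confidence interval from your model, and plot the three batches separately. If larvae shared containers, include container in the model.
2. Check the protocol's inoculum. Around 10⁸ CFU/ml can hide a metabolic defect in Aedes, probably because the added cells supply ready-made nutrients, though this is untested for glycogen or Anopheles. If yours was that heavy, compare both strains at that dose and about 10³ CFU/ml (or the lowest at which the parent works) before calling the gene dispensable. Count bacteria in water and larvae to rule out poor growth or colonisation.
3. Analyse time to pupation, accounting for batch and treating death as a competing outcome. Half a day could be real, but is near the resolution of daily scoring. Check sex too, since males pupate earlier.
4. Measure wing length on the frozen adults, blind to strain and separately by sex. About 30 per sex per strain, spread across batches, could reveal a growth difference that emergence misses. Label this as an exploratory analysis.

I wouldn't add identical batches just to chase significance, as detecting six points reliably would take around 700 larvae per strain. If wings and timing also show little, and the result holds at a low inoculum, you can stop. If either differs, or the gene is central to your project, try a restricted diet or a competition between mutant and parent, and complement any clear defect.

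For the text, you could use: "At an inoculum of [dose] on [diet], adult emergence did not differ detectably between larvae reared with the mutant and the parent (78% versus 84%, p = 0.2), and bacterial loads in fourth instars overlapped."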